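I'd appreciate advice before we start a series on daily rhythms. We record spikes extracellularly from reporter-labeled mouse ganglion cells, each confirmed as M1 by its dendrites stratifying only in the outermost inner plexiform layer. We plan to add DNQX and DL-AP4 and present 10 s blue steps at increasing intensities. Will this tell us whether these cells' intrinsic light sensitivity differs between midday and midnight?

Your standard protocol fits. Blockers cause trouble in surveys spanning all melanopsin subtypes, where weakly expressing cells may stop spiking. Yours are anatomically confirmed M1 cells, whose large photocurrents generally drive spikes unaided, so no additional spectral classifier is needed.

Dark-adapt both groups equally, confirm blockade, and step upward in intensity, allowing recovery between steps. Compare response thresholds with animal as a grouping factor, watching for depolarization block in bright light. Experience with blockade varies among labs, so check in a pilot that your identified cells respond reliably.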